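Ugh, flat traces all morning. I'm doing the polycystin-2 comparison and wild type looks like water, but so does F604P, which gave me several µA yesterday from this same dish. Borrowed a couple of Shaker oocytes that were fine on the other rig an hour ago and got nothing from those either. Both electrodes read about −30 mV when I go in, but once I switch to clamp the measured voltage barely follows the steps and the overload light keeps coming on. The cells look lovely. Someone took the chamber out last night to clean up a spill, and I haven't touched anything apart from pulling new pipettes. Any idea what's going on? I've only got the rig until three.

My bet is that the bath ground wasn't properly reconnected after the chamber was cleaned. The Shaker cells point to the rig, and overload with a voltage that won't follow means the amplifier can't pass enough current. You can still see resting potentials with a bad current return, because measuring them takes almost no current.

Turn the clamp off and check these in order:

- Trace both bath leads to the headstage or virtual ground, checking for loose or swapped plugs against the other rig. Both pellets must be submerged, and any agar bridges must reach the bath without bubbles or dried ends. Refill their wells with 3 M KCl. Wires can break invisibly at the pellet, so swapping in spares is quickest.
- Look for liquid or salt crust under the chamber and around the connectors. With the power off, wipe with distilled water and dry thoroughly.
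- Check the new pipettes, especially the current electrode. You want roughly 0.5 to 2 MΩ, no bubbles and a chlorided wire reaching the KCl. Replace any that read high. If both read very high, suspect the ground again.
- Make sure the gain, mode and any output limit weren't knocked during cleaning.

If ten minutes of that doesn't find it, connect the model cell. If it clamps, the fault is in the bath connections, holders or pipettes. If it overloads too, look at settings, cables or a wet headstage, and ask for time on the other rig now.

Once it's fixed, test a fresh Shaker oocyte and confirm that the measured voltage follows the steps, then run F604P, wild type and water. Use fresh cells, since overloading may have damaged this morning's, and exclude those traces. Wild-type polycystin-2 normally looks much like water for the first five days, so judge the repair by Shaker and F604P. If you run out of time, the remaining oocytes should keep until tomorrow at 16 to 18 °C.

If wild type stays flat on the working rig, try about 90 ng of RNA and record on day seven without added calcium, alongside same-age water controls. That can bring up a current, though it isn't guaranteed. Old oocytes get leaky, so check that co-injecting the pore mutant D643K at 1:1 suppresses it. If your comparison involves polycystin-1, don't let F604P stand in for wild type, because the two can respond in opposite directions.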